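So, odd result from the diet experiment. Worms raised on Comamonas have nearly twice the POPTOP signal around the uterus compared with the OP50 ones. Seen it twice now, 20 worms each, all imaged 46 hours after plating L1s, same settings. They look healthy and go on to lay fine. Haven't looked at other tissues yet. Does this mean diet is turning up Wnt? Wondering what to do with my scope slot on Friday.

Not yet. My best bet is that the Comamonas worms are simply further along. They develop faster than worms on OP50, and around 46 hours the uterus and vulva are changing quickly, so a few hours could plausibly account for a twofold difference. That would also repeat every time.

I'd use Friday to compare the diets at matched stages.

1. Check your existing images first. If the vulva is visible, assign each worm an L4 substage by its shape and see whether the diets still differ where the stages overlap.
2. Plate synchronized L1s in staggered batches so that at imaging the Comamonas worms are about 38, 42 and 46 hours old and the OP50 worms about 44, 48 and 52, assuming 20°C. If time is short, pick L4s from well-fed mixed plates of each diet.
3. Image 20 to 30 mid-L4s per diet at the Christmas tree stage, plus some younger and older ones. Take a DIC image of each vulva, keep your settings the same, and alternate diets through the session.
4. Include a few worms without the reporter on each food, since diet can change gut autofluorescence next to the uterus.
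5. Score stage and outline the uterine cells blind to diet, then plot background-subtracted signal against substage.

If both diets fall on the same curve, the effect is timing, and you should stage by morphology from now on. If Comamonas stays higher at matched stages, it's worth pursuing. Then check POPFOP, the control with mutated TCF sites, on both diets. If that rises too, the effect is probably on general transgene expression. If only POPTOP rises, look at other tissues and check POP-1 localization and an independent Wnt readout, since in the L4 uterus weaker signaling through LIT-1 can also brighten the reporter. That doesn't hold in every setting, so check the direction with a lit-1 mutant.

After that, I'd try OP50 supplemented with vitamin B12, which explains many Comamonas effects. It also speeds development, so those worms will need stage matching too.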